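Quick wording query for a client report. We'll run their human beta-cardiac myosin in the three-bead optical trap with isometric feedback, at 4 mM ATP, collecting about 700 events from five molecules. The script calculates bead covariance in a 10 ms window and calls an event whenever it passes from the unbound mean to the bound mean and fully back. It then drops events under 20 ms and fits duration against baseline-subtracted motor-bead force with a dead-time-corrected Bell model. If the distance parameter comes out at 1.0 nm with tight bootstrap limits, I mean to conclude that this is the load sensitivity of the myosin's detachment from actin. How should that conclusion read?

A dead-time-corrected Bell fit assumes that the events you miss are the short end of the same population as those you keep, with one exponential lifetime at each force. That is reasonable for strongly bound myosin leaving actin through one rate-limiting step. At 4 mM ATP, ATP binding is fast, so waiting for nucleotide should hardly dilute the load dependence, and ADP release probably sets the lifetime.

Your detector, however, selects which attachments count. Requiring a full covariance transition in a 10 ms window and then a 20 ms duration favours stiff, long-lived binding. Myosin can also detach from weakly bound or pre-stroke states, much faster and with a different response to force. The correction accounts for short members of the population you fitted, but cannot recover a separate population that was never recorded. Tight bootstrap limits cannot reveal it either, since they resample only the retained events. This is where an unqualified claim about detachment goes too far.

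When myosin really lets go, two things happen: the beads resume moving together, and the load on the motor bead relaxes. Your script tests only the first. So although naming the 20 ms limit takes care of the faster states, we should still ask whether every recorded ending is a detachment. Anything that briefly moved both beads during an attachment could split it, shortening lifetimes and putting a supposed baseline under load.

One could not work out beforehand that this would defeat so strict a crossing rule. That comes from a small body of measurements under isometric feedback, where covariance sometimes spikes for a few milliseconds with the head still bound. Why, and how often, remain uncertain. The telltale is a short gap through which load persists. Shortness alone won't do, since myosin can also rebind quickly.

Given that risk, don't release 1.0 nm yet. Merge across gaps shorter than 20 ms in which motor-bead force never regains baseline, and only then apply the cutoff, measure force and fit. Report: "With split events rejoined, detachment had a distance parameter of X nm (bootstrap limits Y to Z; attachments of at least 20 ms, 4 mM ATP)."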